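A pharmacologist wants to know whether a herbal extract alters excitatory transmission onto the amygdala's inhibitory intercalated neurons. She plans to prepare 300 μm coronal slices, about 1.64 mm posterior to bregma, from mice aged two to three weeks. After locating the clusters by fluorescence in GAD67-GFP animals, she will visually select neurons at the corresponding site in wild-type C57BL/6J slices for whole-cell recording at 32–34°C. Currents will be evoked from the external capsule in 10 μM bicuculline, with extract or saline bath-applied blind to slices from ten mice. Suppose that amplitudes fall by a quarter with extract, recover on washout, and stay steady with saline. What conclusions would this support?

The main thing to weigh is whether the wild-type neurons really are intercalated cells, since you will choose them without fluorescence. Coordinates alone would be imprecise in young mice, but you will also see the tissue. Intercalated cells form tight clusters of small somata along the fibre bundles bordering the basolateral amygdala, and look quite different from the large principal neurons beside them. Their high input resistance and low capacitance provide a further check in every recording. For another population to explain a 25% average reduction, a substantial share of your cells would have to be misidentified, whereas an occasional stray is more realistic.

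Rundown or deteriorating access could also shrink the currents, but neither would be expected to reverse on washout while sparing the saline recordings. Bicuculline makes a change in GABA-A currents an unlikely explanation too.

The result would therefore support the conclusion that the extract, at this concentration, reversibly depresses excitatory transmission evoked from the external capsule onto intercalated neurons by about a quarter in juvenile mouse slices. Describe the cells as identified by location and morphology, and report their passive properties. Amplitude alone does not distinguish reduced presynaptic excitability or glutamate release from a postsynaptic action, which paired-pulse ratios and miniature currents would help to separate. Nor does it identify the active constituent or establish a behavioural effect.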